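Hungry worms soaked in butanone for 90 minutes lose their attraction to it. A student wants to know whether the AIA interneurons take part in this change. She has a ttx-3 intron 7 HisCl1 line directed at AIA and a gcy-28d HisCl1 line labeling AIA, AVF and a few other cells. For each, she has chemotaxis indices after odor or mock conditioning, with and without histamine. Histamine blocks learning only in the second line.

Define learning as L = mock index − conditioned index. Silencing a set of cells S causes a deficit D(S) = L without histamine − L with histamine, which is the interaction tested in a two-way ANOVA.

Suppose either AIA or some partner can support learning. Silencing AIA leaves the partner working, so D(AIA) is near zero. An irrelevant AIA predicts the same value, so the specific line cannot separate these possibilities.

Now take a broad set B with a large deficit, and release AIA from it. If AIA is irrelevant, D(B without AIA) stays near D(B). If AIA can support learning, it falls toward zero. The informative quantity is therefore D(B) − D(B without AIA).

To measure it, inject the gcy-28d line with equal concentrations of sense and antisense HisCl1 plasmids driven by the long ins-1 promoter, then repeat all four conditions. Target GFP likewise to check which cells are spared, remembering that ASI may be affected too.

A clearly positive difference implicates a circuit containing AIA. It only suggests redundancy, since weak silencing could also explain the specific line's result.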